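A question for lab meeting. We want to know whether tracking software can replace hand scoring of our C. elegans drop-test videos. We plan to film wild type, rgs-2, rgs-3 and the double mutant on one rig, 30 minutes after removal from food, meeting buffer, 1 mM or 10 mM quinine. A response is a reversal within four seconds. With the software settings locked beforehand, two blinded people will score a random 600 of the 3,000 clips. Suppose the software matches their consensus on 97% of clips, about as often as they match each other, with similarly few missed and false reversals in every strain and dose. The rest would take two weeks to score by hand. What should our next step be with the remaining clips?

You would have 600 randomly chosen clips, about fifty for each combination of strain and dose, scored blind against settings fixed in advance. That means the software wasn't tuned to its own test, and the sample should represent the other 2,400 clips from the same rig.

A tracker's idea of a reversal usually comes from normally moving worms, so the mutants are where I would expect trouble. If losing rgs-2 or rgs-3 made animals sluggish off food, or shortened their reversals, the software could miss real responses and manufacture a sensory defect. But that would appear as extra misses in those strains, and you have stipulated that misses and false calls are similarly rare throughout.

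The drop itself could also confuse tracking by adding glare or nudging the worm. That should produce false reversals in the buffer clips, while difficulty with weak responses near the four-second cutoff should show at 1 mM. Neither appears in your comparison. Nor is the 97% just a reward for guessing the commonest outcome, since you counted both kinds of error separately.

Fifty clips per condition cannot exclude a bias of a few percentage points. However, with about 250 clips per condition overall, a middling response rate is already uncertain by roughly six points either way. Hand scoring would leave that uncertainty intact and bring errors of its own, because your scorers disagree with each other about as often as the software disagrees with them. I can't see two weeks of work buying a meaningfully better answer.

So run the software on the remaining 2,400 clips with the settings unchanged, and go on to the strain comparison. Use its calls for all 3,000 so that every clip is measured the same way, and report the hand-scored sample as the validation. If the results come out as you describe, I am confident that no further hand scoring is needed for this experiment.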